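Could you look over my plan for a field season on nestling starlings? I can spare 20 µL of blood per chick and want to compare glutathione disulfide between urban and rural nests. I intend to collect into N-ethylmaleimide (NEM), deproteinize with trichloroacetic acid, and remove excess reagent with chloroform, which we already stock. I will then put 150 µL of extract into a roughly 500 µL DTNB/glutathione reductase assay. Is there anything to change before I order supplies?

Each reading comes from the speed at which the reductase recycles glutathione, so anything that slows the enzyme looks like less disulfide. Your chloroform wash is likely to do that, probably through solvent left dissolved in the extract. At your loading, expect to lose more than half the rate. Dichloromethane still costs about half, and ethyl acetate costs most of it. Extracted standards would correct the scale, but small differences between nests would remain harder to detect.

Order 1-octanol, whose very low water solubility should leave you about 95% of the rate.

1. Shake 150 µL of acid supernatant with 750 µL of octanol for two minutes.
2. Spin at 10,000 × g for 30 seconds and remove the octanol from the top.
3. Do three rounds altogether, which leaves under 1% of the NEM.
4. Neutralize and assay without evaporating, using standards treated identically.

These expectations rest on limited work with human blood and yeast enzyme. Before the season, compare processed and plain standards, and check replicate precision and spike recovery in starling blood.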